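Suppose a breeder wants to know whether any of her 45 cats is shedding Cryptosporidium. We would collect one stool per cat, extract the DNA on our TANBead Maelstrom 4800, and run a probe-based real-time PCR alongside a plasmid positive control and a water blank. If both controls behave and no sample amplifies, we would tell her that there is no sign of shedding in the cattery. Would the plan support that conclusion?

It would not yet, as the origin of a Ct shows. With ideal doubling,

Ct = constant − log2(target copies in the reaction) + D,

where D is the delay caused by inhibitors. The plasmid control contains no fecal extract, so it says nothing about D. Cat feces extracted directly on this instrument can give a D of about six cycles, making the target look roughly sixty times scarcer, and real positives can be missed.

To isolate D, hold the copy number fixed. Add the same spike of target DNA to water controls and to reactions containing 2 µL each of about ten target-negative extracts, all in one run. Then

D = extract Ct − mean water Ct.

As working cutoffs, above 1 means inhibition and above 3 means strong inhibition.

If it is strong, lower D by washing the feces. Fear of losing DNA is a poor reason to refuse, because here the wash typically takes off three to four cycles, keeps existing positives, and can reveal more.

Weigh paired 100 mg aliquots, including known positives stored like the breeder's samples. In a fume hood, mix one of each pair vigorously with 1 mL of chloroform:methanol (2:1, v/v) for 30 seconds and vortex for 10 seconds. Centrifuge at 2,000 rpm for 5 minutes, discard both liquid phases, and dry the solids at 40°C for 10 minutes. Extract both aliquots as usual.

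The equation has two variable terms, so two comparisons follow. Spiked negatives show the change in D. Unspiked positives show the net effect, including any lost copies, which a spike added after extraction cannot see.

Expect nearly half of strongly inhibited samples to remain so, and keep measuring D. For those that are negative, try dilution or repurification first, retaining the undiluted result because dilution also removes copies. Adopt the wash if D falls and every known positive amplifies at least as early.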